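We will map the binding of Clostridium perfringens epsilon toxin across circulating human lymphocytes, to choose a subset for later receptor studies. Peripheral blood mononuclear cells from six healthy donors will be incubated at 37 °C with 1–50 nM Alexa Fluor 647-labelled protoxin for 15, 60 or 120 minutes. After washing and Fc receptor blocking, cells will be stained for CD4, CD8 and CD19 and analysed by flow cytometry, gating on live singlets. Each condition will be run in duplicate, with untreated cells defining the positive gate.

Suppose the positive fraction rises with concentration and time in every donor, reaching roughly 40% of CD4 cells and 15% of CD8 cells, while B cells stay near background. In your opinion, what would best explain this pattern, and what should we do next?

Let's list what separates our treated cells from the untreated ones setting the gate. They have seen both protoxin and a fluorescent protein at 37 °C, so autofluorescence cancels, but nonspecific sticking and fluid uptake don't. Both could rise with dose and time. To explain our pattern, though, they would have to favour CD4 cells strongly over CD8 cells and spare B cells in the same tube. Resting lymphocytes pinocytose little, and we have no good reason to expect that ranking, so the B cells argue well against it.

We should also ask whether our CD4 gate is comparable with the others. Monocytes are CD4-dim and take up protein readily, so they could inflate that figure. A lymphocyte scatter gate with CD4-bright selection should remove nearly all of them, and they wouldn't explain the CD8 signal. Adding CD3 and CD14 would settle it.

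Our best explanation is therefore preferential binding to T cells, especially CD4 cells, probably reflecting expression of MAL, the candidate receptor, which is found in human T cells and largely absent from normal circulating B cells. The rise over time may include internalisation, and 40% is a threshold-dependent figure.

We should take CD4 T cells forward, with B cells as the negative comparator. Next we would test competition with unlabelled protoxin, compare 4 °C with 37 °C, and measure MAL expression in sorted positive and negative CD4 cells. Loss of binding after MAL knockout would then test the receptor assignment.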